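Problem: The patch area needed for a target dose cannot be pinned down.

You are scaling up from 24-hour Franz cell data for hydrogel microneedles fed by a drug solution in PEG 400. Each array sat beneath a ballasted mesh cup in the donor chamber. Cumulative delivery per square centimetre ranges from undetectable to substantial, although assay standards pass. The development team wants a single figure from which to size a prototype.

Likely cause: Some arrays may have lifted. A free-standing cup does not reliably keep needles in the skin, which is their source of water. They hardly swell in PEG 400, so early lifting stops delivery. Averaging in those cells inflates the patch area, roughly doubling it if half delivered nothing.

Check: Look for unswollen needles over an imprint in the blank cells.

Remedy: Repeat the measurement before sizing anything.

1. Fix the skin under a 0.5 mm spacer ring, giving the array space to expand.
2. Press the array in through the ring for 30 seconds, over dental wax.
3. Bridge ring and array with a stiff perforated steel disc, and clamp it between donor and receiver. This is the essential change.
4. Flood the disc with about 1 mL of formulation, seal, and sample within 15 minutes under sink conditions.
5. Confirm afterwards that the needles are swollen and embedded.

Then divide the target daily dose by the 24-hour delivery per square centimetre for a provisional area. Experience with this assembly is limited and in vitro, so pilot the spacer thickness first.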